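On a steel bead, prion protein can survive protease treatment without the drop in size that normally identifies it. The metal may shield its cutting sites. An analyst who insists on the smaller band will call a contaminated surface clean.

Immunologists risk a similar mistake with Thetis cells, usually recognised by a protein called RORγt. One subset makes so little that, in young mice, about half can be missed. The mechanisms differ, but both tests turn a common feature into a compulsory one.

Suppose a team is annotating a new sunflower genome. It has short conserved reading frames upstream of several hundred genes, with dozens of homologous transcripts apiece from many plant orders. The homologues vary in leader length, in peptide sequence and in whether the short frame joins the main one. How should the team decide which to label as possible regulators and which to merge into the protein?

It is tempting to make separateness compulsory, but any compulsory trait loses the real cases that lack it. Like the unshifted protein and the faint cell, a regulator that is sometimes spliced onto the main frame would be misfiled, and the annotation would understate regulation.

In fact, genuine regulatory upstream frames can be fused in about a quarter of homologous transcripts, even among distant relatives, so such fusions don't show that a separate annotation is wrong. The team should calculate the fraction fused and compare it with that of proven regulators. In plants, keeping values below 0.3 preserves the known families. Suspected protein fragments can also fall just below that line, so candidates there should be marked unresolved, then tested by altering the peptide and measuring translation of a reporter.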